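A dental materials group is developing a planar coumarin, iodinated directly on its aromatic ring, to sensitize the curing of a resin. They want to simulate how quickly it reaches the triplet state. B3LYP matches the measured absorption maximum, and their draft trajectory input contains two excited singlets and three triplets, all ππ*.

**What is missing from the input?** It lacks the high iodine lone-pair nπ* states. These can couple to ππ* states by hundreds of cm⁻¹, whereas ππ* pairs manage only a few.

**Does the absorption match validate B3LYP?** No. It can fit bright singlets while placing these charge-transfer states over 1 eV too low, exaggerating their mixing.

**What should the group do?** They should locate the nπ* and C–I σ* states with ADC(2), check their couplings in this coumarin, reject functionals that badly underestimate them, and propagate the strongly coupled ones too.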